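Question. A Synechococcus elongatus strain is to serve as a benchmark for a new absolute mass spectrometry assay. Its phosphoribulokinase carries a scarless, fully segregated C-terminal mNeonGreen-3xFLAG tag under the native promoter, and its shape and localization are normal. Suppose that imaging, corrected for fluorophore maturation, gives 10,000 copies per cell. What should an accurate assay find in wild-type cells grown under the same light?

Model answer. Immature, dark fluorophores would ordinarily be the first worry, but the count already allows for them. What remains is that the benchmark and the sample contain different versions of the molecule. Abundance reflects both production and removal, and altering a molecule can disturb either, even when its control sequences are intact. Perfect counting would then give the right number for the altered version alone.

Here the 10,000 describes the fusion, whereas the assay sees the native enzyme. The direction of the difference has to be known from experience: in S. elongatus, this tag tends to lower abundance, even for Calvin cycle enzymes, possibly because the fusion is degraded. Anyone expecting agreement could reject a sound assay for reading high.

The best prediction is about 20,000 copies. Divide the tagged count by the tagged-to-wild-type ratio, provisionally 0.5. Roughly 15,000 to 24,000 would be unsurprising, and the evidence is slight enough to allow a wider range, including no loss. Before judging the assay, measure that ratio in about four matched cultures of each strain, using shared native peptides normalized to the bulk proteome, and set the benchmark at 10,000 divided by the result.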